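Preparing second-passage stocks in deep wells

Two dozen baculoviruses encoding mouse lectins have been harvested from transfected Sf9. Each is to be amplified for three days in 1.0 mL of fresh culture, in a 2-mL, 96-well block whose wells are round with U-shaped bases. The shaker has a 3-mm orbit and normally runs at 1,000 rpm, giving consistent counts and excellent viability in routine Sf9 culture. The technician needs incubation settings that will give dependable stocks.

Raise the speed to 1,200 rpm before starting. The cells that make virus will be larger than those on which the routine setting was judged, because infection swells Sf9. Settling velocity grows with diameter squared, and at 1,000 rpm the enlarged cells can collect at the base and give erratic stocks. The extra 200 rpm adds over 40% to the orbital acceleration. Resist lowering it for fear of shear, and retain it for later expression in Hi5, which also settle at slower speeds.

Incubate under a breathable seal at 27 °C and around 70% humidity. Once cells in a spare well are visibly enlarged, halt the shaker and immediately inspect the bottom. Count a sample from high in the liquid, mix thoroughly and recount. An increase shows that suspension was incomplete. Check viability and seal dryness too, and titer against a parallel flask.

This local check is worthwhile because support for the speed is limited to one laboratory. Repeat it whenever well shape, orbit or working volume changes.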